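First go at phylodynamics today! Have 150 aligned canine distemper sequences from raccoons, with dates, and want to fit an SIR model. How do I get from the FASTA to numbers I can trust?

Start by checking that your sequences can tell time. Inspect the alignment, remove vaccine strains and screen for recombinants, then build an IQ-TREE tree and open it in TempEst with decimal year dates. Divergence should rise with date. If it doesn't, you'll need a published clock rate as a prior.

Next, use BEAUti to set up a simple BEAST2 run with tip dates, HKY plus gamma, a strict clock and a constant coalescent. Try 50 million steps, logging every 5,000. Expect a rate of roughly 0.0001 to 0.001 substitutions per site per year.

Once that works, fit BDSIR from the phylodynamics package to a single local lineage. Centre a broad R0 prior near 2 and use informative priors for removal and sampling, since sequences can't determine all three. Watch the units: a one month infectious period means a removal rate of 12 per year. If your samples span several waves or years, use a birth-death skyline instead, because simple SIR ignores new susceptible kits.

Check that three independent chains agree in Tracer, effective sample sizes exceed 200 after 10% burn-in, and reasonable changes to the priors leave your conclusions intact. Also run with sampling from the prior to see what the sequences added.

Even converged BDSIR runs can put population size severalfold too high and the per-pair transmission rate too low, at least in v2.1.3 with default priors. This may not hold for your setup, so before reporting either, fit alignments simulated with known values. If they're off, cross-check those two using approximate Bayesian computation with a tree-shape kernel (Kamphir), keeping BEAST2 for removal and sampling.

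Reaching the TempEst plot is a good first day.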